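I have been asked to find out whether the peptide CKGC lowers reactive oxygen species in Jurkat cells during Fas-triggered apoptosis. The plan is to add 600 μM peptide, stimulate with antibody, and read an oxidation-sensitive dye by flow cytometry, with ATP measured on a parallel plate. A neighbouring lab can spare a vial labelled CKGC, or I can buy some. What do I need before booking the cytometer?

Above all, I need to know what is on the ends of the peptide. The form known to protect against Fas, in one human T-cell line at least, is N-acetylated, C-amidated and pretreated with DTT. A vial ordered by its letters alone probably has free ends, and that material reportedly causes severe cell damage. Injured cells can generate oxidants or leak dye, so I could mistake toxicity for either a rise or a fall in oxidation.

First, I will specify both caps on the order, for CKGC and for a control with serines replacing the cysteines. I will confirm them on the certificates.

Second, I will incubate each peptide with DTT in water for 30 minutes at 37°C, since ATP is not preserved otherwise. The nominal DTT level is 4.5 μM in that tube and 0.2 μM in culture. That could reduce only a sliver of the peptide, so the unit may be mistaken. I will record what I use and match the final level in all controls, which matters especially with a redox dye.

Third, if I need the neighbours' vial and it proves uncapped, it gets a plate without antibody. I will prepare it as for the real experiment and run 10–600 μM against vehicle matched for pH and DTT, keeping my medium, cell density and exposure time. I will read ATP and dead-cell staining. Viability of roughly 90% of vehicle or better at 600 μM clears it for a protection test. Anything lower means shelving it and putting fresh capped peptide through the same check.

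Finally, I will compare vehicle, CKGC and the serine control, each with and without Fas stimulation, and measure the dye in live-gated cells.

I am ordering the capped pair today and booking the cytometer for after delivery.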